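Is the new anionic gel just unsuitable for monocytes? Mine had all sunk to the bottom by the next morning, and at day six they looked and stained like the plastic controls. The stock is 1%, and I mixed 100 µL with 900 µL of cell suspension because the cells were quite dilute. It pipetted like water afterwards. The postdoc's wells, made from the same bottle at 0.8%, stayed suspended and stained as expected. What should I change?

The gel is very likely fine, but you diluted it to 0.1%, eight times weaker than the postdoc's. That is too thin to hold cells, so they settled and effectively grew on plastic.

- Concentrate the cells first by spinning at 300 to 400 g for five to ten minutes, then resuspend the number you need in 200 µL of medium.
- Mix that with 800 µL of stock to give 1 mL at 0.8%. Stir and pipette slowly with a positive-displacement or wide-bore tip, and make extra to cover losses.
- Add medium gently down the wall, following the postdoc's volumes and timing.

The next morning, focus through a well, and you should see cells at all depths. If they still sink, prepare a batch alongside the postdoc to compare mixing.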